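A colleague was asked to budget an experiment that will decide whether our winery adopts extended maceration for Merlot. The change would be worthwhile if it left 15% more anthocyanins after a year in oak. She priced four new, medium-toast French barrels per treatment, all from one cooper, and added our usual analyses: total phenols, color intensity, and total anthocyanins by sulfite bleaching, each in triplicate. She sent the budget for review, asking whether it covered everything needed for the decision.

This design would probably miss the gain. After a year, total anthocyanins by sulfite bleaching can have a between-barrel coefficient of variation (CV) of 30–50%, even from one cooper. That is about ten times the CV of phenols or color intensity. The assay subtracts scaled sulfite-resistant color from total pigment color, and polymerization leaves a small remainder that is sensitive to both readings. Triplicates barely help.

For 80% power at 5% significance, each treatment needs n = 2 × (2.8 × CV/d)² barrels, where d is the percent difference. A starting CV of 37% and d = 15 give about 96 per treatment.

Before requesting that many, she should budget a pilot on individual barrels of similar year-old Merlot, running sulfite bleaching alongside liquid chromatography (HPLC) or the pH-differential assay. These alternatives can give CVs of 3–10%, although the evidence is thin and the gap unexplained. She should then recalculate with her own CV. If the count remains unaffordable, color intensity could be the primary outcome, provided color is what the winery wants to improve.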